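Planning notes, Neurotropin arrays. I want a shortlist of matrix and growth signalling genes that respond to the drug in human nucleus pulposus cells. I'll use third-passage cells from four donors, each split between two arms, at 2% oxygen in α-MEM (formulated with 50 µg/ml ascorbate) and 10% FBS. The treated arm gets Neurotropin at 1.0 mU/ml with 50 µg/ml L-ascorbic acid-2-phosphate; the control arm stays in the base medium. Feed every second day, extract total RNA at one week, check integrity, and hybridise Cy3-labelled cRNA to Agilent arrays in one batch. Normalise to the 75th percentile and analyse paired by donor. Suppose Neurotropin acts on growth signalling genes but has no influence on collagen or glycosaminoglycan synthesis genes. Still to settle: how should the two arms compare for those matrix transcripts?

Let's write down what each arm receives. Both get α-MEM with its nominal ascorbate, but only the treated arm gets Neurotropin and ascorbic acid-2-phosphate. We might assume that the extra vitamin C does little because the controls already have plenty.

That requires the original ascorbate to survive. Free ascorbate oxidises during storage of liquid medium and is lost over hours to roughly a day at 37 °C. Incubating at 2% oxygen slows this, but the bottle is stored and handled in air. With feeding every second day, our controls get brief pulses at best. The phosphate ester resists oxidation and releases ascorbate through cellular phosphatases, so the treated cells have a sustained supply.

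Is that enough to move transcripts? Ascorbate acts most directly on collagen hydroxylation, but sustained exposure also raises procollagen mRNA and promotes proliferation and matrix production in connective tissue cells. A week is ample time. Donor pairing and normalisation cannot cancel a difference that follows treatment in every donor.

We should therefore expect the arms to differ even if Neurotropin does nothing to matrix genes. Collagen transcripts will probably be higher in the treated arm, possibly along with aggrecan and glycosaminoglycan synthesis genes, although the particular genes and sizes need measuring. The growth signalling shortlist would be confounded too. We should put 50 µg/ml ascorbic acid-2-phosphate in both arms and vary only Neurotropin. Then, under our supposition, the matrix transcripts should match.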